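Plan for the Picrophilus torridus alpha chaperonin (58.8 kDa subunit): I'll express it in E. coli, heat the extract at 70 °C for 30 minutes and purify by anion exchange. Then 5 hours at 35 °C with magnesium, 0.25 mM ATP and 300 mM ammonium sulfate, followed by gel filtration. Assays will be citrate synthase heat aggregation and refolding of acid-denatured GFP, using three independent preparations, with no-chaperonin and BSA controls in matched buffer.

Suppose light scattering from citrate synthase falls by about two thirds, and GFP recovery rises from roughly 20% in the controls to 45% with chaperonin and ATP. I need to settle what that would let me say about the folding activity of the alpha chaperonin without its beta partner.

The two assays answer different questions. Less scattering from citrate synthase means that the protein binds unfolding chains and keeps them from aggregating. GFP fluoresces only when folded, so greater recovery means that more molecules reach the native state. The matched buffer and BSA controls account for spontaneous refolding and the general effects of salt or added protein.

The subunits come from E. coli and are assembled in vitro, so some may fail to form double rings. Would that undermine a positive result? Incubation with magnesium, ATP and ammonium sulfate favours assembly, and gel filtration readily separates a complex of roughly 1 MDa from 58.8 kDa monomers. Any faulty complexes left in that fraction might still bind citrate synthase, but binding alone would tend to trap GFP or leave its recovery little changed. Poor assembly would therefore be more likely to make me underestimate folding activity than to produce a rise from 20% to 45%. My claim also concerns what alpha can do, and does not rest on its exact ring geometry.

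If the three preparations agree, I can say that the recombinant alpha chaperonin is active in vitro without beta. It suppresses citrate synthase aggregation, measured by scattering, by about two thirds, and in the presence of ATP it raises GFP recovery by about 25 percentage points, a little over twofold. The beta subunit is not required for either activity on these model substrates.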